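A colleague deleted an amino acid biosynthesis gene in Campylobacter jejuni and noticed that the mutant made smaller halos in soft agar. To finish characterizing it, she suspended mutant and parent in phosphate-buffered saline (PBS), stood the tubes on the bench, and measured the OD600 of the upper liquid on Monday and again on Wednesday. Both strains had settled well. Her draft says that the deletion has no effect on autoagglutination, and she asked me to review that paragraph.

Matching readings like these can come from normal cells or from partly impaired flagella. PBS can conceal a partial defect, and two days lets a slow strain catch up. The smaller halos make this worth checking.

I recommended repeating the assay in Mueller-Hinton broth with 0.002% Tween-20 and reading it at 24 hours. Plain broth can miss the defect too. She should prepare triplicate glass tubes of parent, mutant and an aflagellate control, each holding 5 mL at an OD600 of 1.0 with 10 µL of 1% Tween-20. She should measure the top 1 mL immediately, leave the rest undisturbed at room temperature, and sample again at 24 and 48 hours. Percent autoagglutination is 100 × (initial OD − later OD) / initial OD. A partial defect would fall between the controls at 24 hours.

The evidence for this recipe is narrow, so she should pilot PBS and plain broth alongside it, report all three, and check by complementation and flagellar counts. For now, her draft can say only that she saw no difference in PBS at 48 hours.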